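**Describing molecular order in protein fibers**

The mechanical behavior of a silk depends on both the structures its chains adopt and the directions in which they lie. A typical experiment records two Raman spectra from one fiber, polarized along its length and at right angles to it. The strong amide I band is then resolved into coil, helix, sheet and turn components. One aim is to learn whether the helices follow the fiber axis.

A band's directional preference is expressed as P = (I∥ − I⊥)/(I∥ + I⊥). Random orientation gives zero, but so can a sum of ordered populations. Axial α-helices have a calculated amide I value near +0.7, and axial 3₁-helices near −0.7. Both scatter around 1658 cm⁻¹, where the spectrum reports their intensity-weighted average.

A claim of randomness must therefore also hold at 1266, 1241 and 1416 cm⁻¹. Fit the two spectra simultaneously from 1150 to 1750 cm⁻¹, keeping their relative scale and letting only peak heights differ. Evaluate P for each band, with uncertainties from replicates and repeated fits. If all helical values are convincingly near zero, the data are consistent with random helices. If amide I is isotropic while 1266 and 1416 cm⁻¹ are polarized, the helices are oriented and probably of both types. The 1241 cm⁻¹ band cannot settle the matter because it also responds to β-sheets.

How often cancellation occurs is unknown, and these spectra do not fix the helix proportions. Solid-state ¹³C NMR provides an independent check that both types are present.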